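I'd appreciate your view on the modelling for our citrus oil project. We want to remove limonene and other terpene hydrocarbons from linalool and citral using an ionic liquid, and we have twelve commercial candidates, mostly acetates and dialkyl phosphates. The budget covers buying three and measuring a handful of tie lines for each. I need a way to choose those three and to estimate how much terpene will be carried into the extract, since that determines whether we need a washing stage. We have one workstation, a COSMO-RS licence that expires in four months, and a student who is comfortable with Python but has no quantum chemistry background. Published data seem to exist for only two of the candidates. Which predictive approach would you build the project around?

I'd use COSMO-RS to choose the three, then NRTL fitted to your tie lines to estimate carryover. Predicted terpene solubility alone is too uncertain to settle the washing stage.

Have the student use database COSMO files where possible and script liquid-liquid calculations at your real feed composition, because dissolved linalool draws limonene into the extract. Check against the two published systems, then buy two strong performers and one structurally different candidate. Favour phosphates if scores are close, since basic acetates can degrade citral, and test its stability first.

Include the cheap BP-SVP-AM1 level alongside TZVP and TZVPD-FINE in that check. In diethyl phosphates it can be closest for dilute hydrocarbons, while FINE suits alcohols but can understate alkene solubility severalfold. This may not hold for your mixtures, so check limonene and linalool separately.

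Measure early enough to rerun before the licence expires, concentrating on the extract phase and recording water content. The open-source openCOSMO-RS is a fallback, though it would need revalidating. Budget for washing until the measurements rule it out.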